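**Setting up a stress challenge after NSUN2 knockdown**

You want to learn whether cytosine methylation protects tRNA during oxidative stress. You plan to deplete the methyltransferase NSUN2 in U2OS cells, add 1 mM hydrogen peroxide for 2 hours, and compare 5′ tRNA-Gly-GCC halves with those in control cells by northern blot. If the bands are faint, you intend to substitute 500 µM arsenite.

**Problem:** Peroxide alone barely induces halves in U2OS cells, if at all, so blank lanes would say little about methylation. Arsenite supplies bands, but they resist N-acetylcysteine (NAC) and probably arise independently of oxidation.

**Fix:** Switch to 100 µM menadione for 2 hours. It produces more halves than arsenite in this line, and 5 mM NAC removes them.

**Check:** These responses vary from lab to lab, so confirm them in your control cells first.

1. Run vehicle, menadione, arsenite and peroxide, each with and without NAC.
2. Include menadione with a non-thiol antioxidant. Do not choose ascorbate, which forms peroxide in that mixture.
3. Score viability and blot for the halves.
4. If cells die or respond differently, retune concentration and exposure, and select the agent from those results.

**Next step:** Once viable cells show the expected pattern, challenge knockdown and control cultures with menadione, keeping a NAC lane for each. Describe the cleavage as caused by oxidation if the non-thiol antioxidant also stops it, and otherwise report it as NAC-sensitive.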